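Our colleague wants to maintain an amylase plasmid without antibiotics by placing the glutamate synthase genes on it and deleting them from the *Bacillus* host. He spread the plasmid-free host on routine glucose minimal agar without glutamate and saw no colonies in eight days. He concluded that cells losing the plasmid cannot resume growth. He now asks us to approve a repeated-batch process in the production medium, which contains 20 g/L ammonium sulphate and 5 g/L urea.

Approval should wait until he repeats the plating at production nitrogen levels. An inefficient substitute for glutamate synthase, such as reversed aspartase, can fail on routine agar yet support mutants when ammonium is several times higher. His fermenter provides those conditions, so plasmid-free cells could escape. He should spread about 10⁷ washed host cells per plate on routine agar, on agar with each production nitrogen source added, and on agar with both, then incubate at 37°C for at least eight days. The stability assessment should use the counts obtained with both.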